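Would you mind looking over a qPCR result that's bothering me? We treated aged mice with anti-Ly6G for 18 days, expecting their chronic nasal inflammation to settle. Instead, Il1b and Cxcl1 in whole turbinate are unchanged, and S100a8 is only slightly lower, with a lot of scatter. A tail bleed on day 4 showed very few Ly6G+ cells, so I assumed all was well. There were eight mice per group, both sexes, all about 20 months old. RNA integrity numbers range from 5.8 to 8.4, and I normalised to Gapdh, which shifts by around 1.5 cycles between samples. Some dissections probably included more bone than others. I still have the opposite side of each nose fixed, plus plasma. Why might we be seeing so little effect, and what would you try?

My best bet is that the neutrophils were back by day 18. Depletion often fades within two weeks, and your bleed may have overstated it because injected antibody masks Ly6G staining. S100a8 staying high fits that. In order, I'd check these:

1. Depletion may have failed. Decalcify the fixed sides in EDTA, stain for S100A9 or MPO, and count mucosal cells with neutrophil nuclei. Plasma anti-rat IgG would support an antibody response, if you used rat 1A8.
2. Bone marrow may be swamping the signal. It is rich in S100a8, so variable bone could explain the scatter. Test whether Camp or Ngp tracks with it, and dissect only mucosa next time.
3. Normalisation may hide a modest effect. Use the geometric mean of two or three validated references, such as Hprt, Tbp and Ppia, with short amplicons. Plot results against RNA integrity and sex.
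4. The inflammation may not depend on neutrophils. Epithelium makes Cxcl1 and macrophages make Il1b, so both can persist despite good depletion.

Start with the histology. If mucosal neutrophils are scarce, your negative result may be real. If they're plentiful, pilot a shorter course or murinised anti-Ly6G, checking blood twice weekly with intracellular Ly6G. At harvest, count nasal Siglec-F positive and negative neutrophils separately by flow. Prolonged anti-Ly6G with an anti-rat secondary can leave more of the negative subset behind, and unchanged inflammation can't rule out cells that survived. That pattern may not hold with your mice or regimen, so check each subset against isotype controls. A CXCR2 antagonist is a reasonable fallback if depletion won't hold in mice this old.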